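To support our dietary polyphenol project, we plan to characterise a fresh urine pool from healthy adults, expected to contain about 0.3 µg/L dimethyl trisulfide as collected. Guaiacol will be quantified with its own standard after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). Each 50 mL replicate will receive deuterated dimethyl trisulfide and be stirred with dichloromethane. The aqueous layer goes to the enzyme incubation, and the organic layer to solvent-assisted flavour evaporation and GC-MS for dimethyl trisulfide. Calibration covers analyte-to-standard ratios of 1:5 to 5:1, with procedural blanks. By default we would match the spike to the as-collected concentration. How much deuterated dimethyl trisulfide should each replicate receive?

At 0.3 µg/L, a 50 mL replicate contains 15 ng of dimethyl trisulfide. A matching spike would keep the measurement within calibration from 3 to 75 ng of analyte, equivalent to 0.06 to 1.5 µg/L. The default therefore holds unless the amount reaching the extract differs about fivefold from the amount expected at collection.

The most obvious opportunity for such a change is the enzyme treatment. Fifteen hours at 37 °C with a crude snail preparation could generate dimethyl trisulfide from sulfur precursors, making hydrolysed urine quite different from fresh urine. However, the dichloromethane is separated first, and only the aqueous layer is incubated. Anything formed there cannot reach the extract used for this measurement, so it requires no allowance in the spike.

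Losses during extraction, distillation and concentration come next. The deuterated standard is added before all three and has nearly the same partitioning and volatility as the analyte, so losses reduce both signals while preserving their ratio. As an illustration of sensitivity, 50% recovery into 100 µL would give 75 pg per microlitre injected, ordinarily sufficient for selected-ion monitoring. A larger spike would do little to improve detection of the native compound in any case.

Some dimethyl trisulfide could also form through thiol oxidation during handling or from precursors in a hot injector. Here the urine is fresh, the extraction involves no heating, and solvent-assisted flavour evaporation operates at mild temperatures while leaving nonvolatile precursors behind. These conditions give little reason to expect a fivefold increase. Contamination from reagents would appear in the procedural blanks, and pooling dampens the effect of any one donor's diet.

There is consequently little risk of the ratio falling outside the calibrated range. Each replicate should receive 15 ng of deuterated dimethyl trisulfide, as planned.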